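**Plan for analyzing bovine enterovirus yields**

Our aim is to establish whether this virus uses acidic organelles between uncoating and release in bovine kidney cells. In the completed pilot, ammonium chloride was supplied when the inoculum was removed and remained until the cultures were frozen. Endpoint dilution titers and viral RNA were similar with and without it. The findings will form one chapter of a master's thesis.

The pilot leaves the requirement open, because uninterrupted treatment can conceal strong inhibition that appears when dosing begins during exponential growth. Whether this is common is not known.

We will therefore make the moment of first exposure our main variable. Guided by our own single-cycle curve, we will dose separate cultures after adsorption and at short intervals spanning the rise and plateau. All will be harvested together, and titer and RNA expressed as log10(treated/control) against identically handled controls. A negative conclusion will require no effect at any start, with vesicle neutralization confirmed.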